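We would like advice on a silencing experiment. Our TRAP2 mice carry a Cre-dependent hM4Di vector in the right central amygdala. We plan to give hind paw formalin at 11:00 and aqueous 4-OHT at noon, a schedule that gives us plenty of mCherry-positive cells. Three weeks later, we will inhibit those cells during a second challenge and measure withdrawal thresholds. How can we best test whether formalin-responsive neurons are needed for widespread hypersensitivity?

Start by shifting 4-OHT to 16:00, because that determines which neurons you silence. Noon dosing probably also puts hM4Di into cells activated by handling and puncture, making any behavioral effect ambiguous. No later subtraction can remove them. Their labeling persists at two hours but nears baseline at five, while formalin activity continues into sensitization.

This timing is provisional. Before testing behavior, compare formalin and saline labeling at two and five hours with 4-OHT alone. Proceed with the delay that leaves saline near baseline and formalin well above it, even with fewer mCherry cells.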